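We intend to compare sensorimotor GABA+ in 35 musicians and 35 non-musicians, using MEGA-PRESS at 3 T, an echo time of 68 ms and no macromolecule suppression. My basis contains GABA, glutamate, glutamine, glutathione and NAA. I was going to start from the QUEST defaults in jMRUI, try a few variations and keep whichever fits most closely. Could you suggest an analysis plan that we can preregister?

Add a macromolecule component to your basis first. Make it a Gaussian at 3.0 ppm with a full width at half maximum of 14 Hz, scale it to two protons, and define GABA+ as that component plus GABA.

Without it, default QUEST can stretch GABA over a separate feature at 3.2 ppm. Your closest-fit rule would reward this, although such estimates can follow grey matter fraction, an indirect test of accuracy, less well than fits that leave a bump. The addition restores QUEST's tracking to the level of other fitters, but does not always stop the stretching.

So preregister an inspection too. Display the group's mean spectrum from 2.8 to 3.4 ppm with every component, the baseline and the residual. Should the peak cover 3.2 ppm, cap its linewidth and refit about ten people from each group. Should the baseline bulge into it, try a stiffer one. Changed ranks or unequal group shifts call for a full refit and reporting of both results, whereas uniform rescaling leaves a single-scanner comparison intact.

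Commit to a model that passes both visual checks, even if another fits more closely.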